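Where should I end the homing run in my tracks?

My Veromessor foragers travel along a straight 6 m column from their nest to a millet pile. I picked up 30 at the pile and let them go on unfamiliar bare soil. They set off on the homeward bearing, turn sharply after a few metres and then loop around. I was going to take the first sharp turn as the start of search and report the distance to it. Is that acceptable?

Yes, that criterion suits your experiment.

It becomes risky when the outward route has a bend. A displaced ant's first sharp turn may then be a change to the next leg, even on ground with no pheromone or familiar view. It can also come after only 40–80% of the way to the bend, so in that situation you would test the subsequent headings against the next leg's bearing before calling them search.

Your column is straight, however. The route home and the direct line to the nest share one bearing, and there is no further leg to switch onto.

Go ahead with a fixed rule, such as the first turn of more than 60° that lasts at least 20 cm. For each ant, measure the distance and heading from release to that point. Report the mean distance and its spread, along with the mean heading and its 95% confidence interval, and treat the later loops as search. Runs shorter than 6 m are no reason to change the rule, as trail followers may stop short when away from their trail.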